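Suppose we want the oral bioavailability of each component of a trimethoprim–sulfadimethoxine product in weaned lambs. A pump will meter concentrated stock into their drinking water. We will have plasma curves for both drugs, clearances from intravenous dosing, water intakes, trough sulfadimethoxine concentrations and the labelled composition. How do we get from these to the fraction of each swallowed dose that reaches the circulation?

Bioavailability is F = clearance × AUC / dose, where AUC is the total area under the plasma curve. Dose is trough concentration times volume drunk, summed over intervals.

Each trough concentration equals nominal stock concentration × pump fraction × fraction delivered. The labelled ratio therefore holds only if both delivered fractions match. Yet sulfadimethoxine's can approach one while trimethoprim's falls below a tenth.

Trimethoprim's oral availability is already very poor in weaned lambs, and an inflated dose would understate it further. So assay both drugs at the trough throughout each stock cycle, and calculate each F from its own measured dose.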